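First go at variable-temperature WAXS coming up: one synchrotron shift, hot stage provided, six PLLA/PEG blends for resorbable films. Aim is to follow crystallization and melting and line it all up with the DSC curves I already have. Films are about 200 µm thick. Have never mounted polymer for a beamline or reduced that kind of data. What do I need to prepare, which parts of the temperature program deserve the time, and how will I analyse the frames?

Spend most of the shift on cooling and reheating at your DSC rate, since six blends at 10 °C/min take about five hours with changeovers.

1. Ask the beamline about holders, nitrogen and subambient cooling. Bring spares sealed in thin aluminium foil or Kapton, since melts flow. One 200 µm layer should suffice.
2. Collect a calibrant and empty holder, check temperature with indium, and test for beam damage.
3. Copy your DSC program, typically three minutes at 190 °C, cooling to 0 °C and reheating, with frames every 3 to 6 seconds. Prioritize 80 to 175 °C, plus below 65 °C for PEG.
4. Integrate in pyFAI, normalize by transmission and subtract background. Fit peaks plus a halo shaped from the melt, then overlay crystalline fraction against temperature on your integrated DSC curves.
5. Assign crystal forms separately for cooling and reheating, since their reference enthalpies differ. PEG can give α even below 100 °C, while disordered α′ may grow on reheating as low-angle shoulders.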